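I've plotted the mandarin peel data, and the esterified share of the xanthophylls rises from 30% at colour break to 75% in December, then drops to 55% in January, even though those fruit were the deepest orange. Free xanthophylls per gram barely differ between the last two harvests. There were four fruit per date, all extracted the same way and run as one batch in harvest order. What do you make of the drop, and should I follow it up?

I suspect an analytical loss, and it deserves a day's checking. With free xanthophylls constant, going from 75% to 55% means losing about 60% of the esters, which is surprising in your most orange fruit. January also ran last, so harvest date is confounded with waiting time.

1. Most likely, esters precipitated in the autosampler, especially if it was chilled. Very apolar diesters can drop out within hours in the cold, even with MTBE present. To check yours, warm and vortex the December and January vials, then reinject them alternately. If January recovers, rerun everything in random order with the tray at 20 °C, 0.1% BHT against oxidation and a repeated pooled QC. If the QC's esters still fall, dilute or use a stronger solvent, such as 1:1 methanol/MTBE.

2. The richest peel may have exceeded the method's capacity. Look for colour left in pellets or drying tubes, and extract or redissolve until it is gone. Also inject a fivefold dilution, and use diluted extracts if the corrected result rises.

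3. One or two odd fruit could move a mean of four. Plot them individually, and extract more if the dates overlap.

If the drop survives these checks and fresh extraction, it may be real, since peel can deepen in colour through redder pigments such as beta-citraurin without gaining total carotenoid. I'd then compare individual esters per gram of dry peel in eight to ten fruit per date, with saponified totals as a cross-check.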